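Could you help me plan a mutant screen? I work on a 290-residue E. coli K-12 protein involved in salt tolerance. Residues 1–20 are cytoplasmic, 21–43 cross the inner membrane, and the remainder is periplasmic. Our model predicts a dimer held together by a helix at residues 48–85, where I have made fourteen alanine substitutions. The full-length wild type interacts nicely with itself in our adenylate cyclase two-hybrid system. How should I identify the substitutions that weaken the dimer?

Make a new pair of plasmids first, expressing residues 42–290 with no signal peptide. This removes the anchor and keeps the domain in the cytoplasm, which is the change that matters most. Your current fusions could make all fourteen mutants look normal even if several bind poorly. Membrane crowding and bridging by endogenous partners are plausible causes, although neither has been demonstrated.

Here is the order I would work in.

1. Check suitability. This plan will not work if the membrane helix actually drives dimerization, or if the domain depends on periplasmic disulfides or cofactors.
2. Put T18 or T25 ahead of residue 42. Keep everything after it, since trimming to a globular core would discard your predicted interface.
3. Test the wild-type pair against empty vectors. Try 100 µM IPTG and 40 µg/mL X-gal, overnight at 30°C. You need strong color. If there is none, go straight to step 6.
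4. Introduce each alanine into both partners and spot them next to wild type. Include full-length pairs, which will also serve for testing membrane partners, but do not drop a hit because its anchored version stays blue.
5. Blot whatever turns white, since a degraded fusion gives the same appearance.
6. Crosslink the full-length protein in cells, choosing some hits and some unaffected mutants. Remove any native cysteines and add one at the interface, within about 8 Å of its partner. Use a distant position as your negative control, and make sure the original phenotypes survive. Give cells 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands with wild type.

Please keep that last step, because the screen has only qualitative support from one protein. Bear in mind that reduced crosslinking can also mean a rearranged dimer. Finally, measure salt tolerance independently, as weakening the contact could turn your protein either up or down.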